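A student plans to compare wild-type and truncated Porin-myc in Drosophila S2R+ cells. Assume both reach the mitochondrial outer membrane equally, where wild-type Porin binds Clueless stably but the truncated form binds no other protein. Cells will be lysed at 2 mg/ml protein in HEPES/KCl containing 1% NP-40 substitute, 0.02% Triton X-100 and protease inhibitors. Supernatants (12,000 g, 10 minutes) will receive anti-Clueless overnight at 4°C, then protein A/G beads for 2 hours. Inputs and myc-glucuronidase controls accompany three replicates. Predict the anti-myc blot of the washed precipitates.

The blot responds to any myc-tagged protein left on the washed beads, so I need to ask how truncated Porin could get there without binding anything.

One route is a shared piece of membrane. A 12,000 g spin would leave small outer-membrane fragments in the supernatant, and a fragment carrying Clueless bound to endogenous Porin could bring truncated Porin along. Soluble glucuronidase wouldn't reveal this. For the two lanes to look alike, though, a substantial amount of bilayer would have to survive. Here there is about 10 mg/ml detergent against 2 mg/ml protein and, at a rough estimate, less than 1 mg/ml lipid. That is far above the critical micelle concentration and a large excess over lipid. The mitochondrial outer membrane is also low in sterols and dissolves readily in this kind of detergent, and the exposure continues overnight. I expect the proteins to end up in separate micelles unless they actually bind each other, so membrane bridging should contribute little.

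I also wonder about the precipitating antibody, whose light chain runs near 25 kDa and could be mistaken for truncated Porin if the secondary antibody recognises it. That band would appear equally in the glucuronidase precipitate, so the planned control would identify it. If Porin did not bind Clueless at all, I would see only such shared background, with the specific myc bands confined to the inputs.

I therefore predict a clear band in the wild-type precipitate at roughly 30–35 kDa, depending on the tag, and no band or only a background trace for truncated Porin and myc-glucuronidase. All three proteins should appear in their inputs, with the truncated form running below wild type. The difference between the precipitates would reflect wild-type Porin's association with Clueless.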